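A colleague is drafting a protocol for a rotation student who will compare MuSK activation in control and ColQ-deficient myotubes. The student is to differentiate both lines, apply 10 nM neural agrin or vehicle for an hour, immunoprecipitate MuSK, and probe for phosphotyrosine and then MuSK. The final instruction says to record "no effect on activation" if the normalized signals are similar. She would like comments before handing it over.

ColQ is a matrix protein, and cultured myotubes that lack it put about 40% less MuSK on their surface while keeping the total normal. Agrin acts only on that exposed pool, but the immunoprecipitation collects internal MuSK too. Following this draft, the student would see similar ratios and miss substantially higher phosphorylation per surface receptor.

The protocol needs extra dishes of both lines that receive no agrin, as stimulation can pull receptor inside. Have the student label them intact with membrane-impermeable biotin reagent, lyse, pull down with streptavidin, and probe for MuSK and LRP4, normalized to transferrin receptor. The input lysate gives total MuSK. After expressing everything relative to control and confirming equal totals, the student should divide phospho/total by surface MuSK.

Explain that this quotient is an index and that a high value does not mean more downstream output. Agrin-induced acetylcholine receptor clustering is actually slightly lower without ColQ.

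Replace the final instruction with "Record phospho/total, surface MuSK and their quotient," and then hand it over.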